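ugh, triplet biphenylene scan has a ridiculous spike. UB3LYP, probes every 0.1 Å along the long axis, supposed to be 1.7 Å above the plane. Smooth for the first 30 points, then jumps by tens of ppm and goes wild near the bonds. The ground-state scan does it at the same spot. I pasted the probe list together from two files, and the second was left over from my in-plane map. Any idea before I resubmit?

Your second batch of probes is almost certainly still at the in-plane height. At z = 0 they run through the bonds, where swings of tens of ppm are normal. The same jump in both states points to the coordinates too.

1. Compare probes 30 and 31 in the input. With the molecule in the xy plane at z = 0, I expect the height drops from 1.7 to 0 there.
2. Regenerate the whole list with one script or spreadsheet formula, at 1.7 Å height and 0.1 Å spacing. Just editing z could leave you with the old map's spacing, origin or off-axis points.
3. Open the input in a viewer and look edge-on. You should see one straight row parallel to the molecule. If the heights were already right, look for swapped axes or a sideways jump at the join.
4. Run the cheaper ground state first, then the triplet. In Gaussian, use NoSymm so that ZZ stays perpendicular to the rings.

The corrected curve should be smooth and, for a symmetric geometry, mirror itself about the center of the four-membered ring. Your first 30 points should be fine, so you can run only the rest with identical geometry and settings, overlapping a few points to check the join.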